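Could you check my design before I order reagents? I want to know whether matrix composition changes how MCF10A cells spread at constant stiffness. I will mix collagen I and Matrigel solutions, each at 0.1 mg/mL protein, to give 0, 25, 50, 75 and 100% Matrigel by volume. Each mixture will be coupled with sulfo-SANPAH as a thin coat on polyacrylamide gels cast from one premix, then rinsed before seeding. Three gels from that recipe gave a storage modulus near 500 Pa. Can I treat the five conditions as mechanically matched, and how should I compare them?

Yes, you can treat them as matched. Mixing collagen and Matrigel causes trouble when the proteins themselves form the gel that bears the load. Each then dilutes the other, the collagen fibrils lose connections, and blends with half or more Matrigel can be softer than either pure gel. In your design, polyacrylamide bears the load. Its stiffness is set by the acrylamide and crosslinker before any protein arrives, and your mixtures only supply a thin adhesive coat. Go ahead with the ordinary comparison.

1. Cast all the gels for each experiment from one premix, at the same thickness. About 100 µm or more is a usual choice to keep single cells from sensing the glass.

2. Let them swell fully in the same buffer, and assign them to coatings at random. Check the modulus of each new batch as you normally would.

3. Activate every gel with the same sulfo-SANPAH concentration and UV exposure. Apply the protein mixtures cold, incubate them for equal times and rinse well.

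4. Stain spare gels for collagen I and laminin to confirm that coverage is even and follows the intended trend. The proportions that bind need not equal the proportions in solution.

5. Seed cells sparsely in the same medium, fix them at one time point and measure the area of isolated cells with the condition labels hidden.

6. Repeat on at least three separate days. Average the cells within each condition for each day, then compare those means by analysis of variance with day as a block. Report the differences with confidence intervals.

You can read a consistent change in spreading as an effect of the coating at constant substrate stiffness. There is no need to run rheometry on the five protein mixtures or to adjust the polyacrylamide recipe between them.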